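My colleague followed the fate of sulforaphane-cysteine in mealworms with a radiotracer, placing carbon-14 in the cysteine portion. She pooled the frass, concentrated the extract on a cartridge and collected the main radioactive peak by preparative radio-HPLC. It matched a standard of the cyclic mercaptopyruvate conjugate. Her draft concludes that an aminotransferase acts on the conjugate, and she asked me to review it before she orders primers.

Trace the nitrogen in fresh, unpurified extract first. Her hydroxy product can form spontaneously during cleanup from a 4-amino analogue 0.984 Da lighter, and carbon-14 labels both alike, so the draft has not shown transamination. She should feed the [¹³C₃,¹⁵N]cysteine conjugate beside unlabeled conjugate and run LC-MS directly. An earlier peak moving from m/z 295 to 299 in negative mode shows retained nitrogen and favors enzymes that oxidize amino groups. The hydroxy form also reaches 299, so retention time matters. With evidence from just one beetle species, she should test oxygen and keto acid dependence before ordering.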